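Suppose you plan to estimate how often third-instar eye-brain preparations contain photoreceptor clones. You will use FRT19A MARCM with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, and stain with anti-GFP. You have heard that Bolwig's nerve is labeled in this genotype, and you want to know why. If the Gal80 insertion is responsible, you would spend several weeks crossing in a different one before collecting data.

**1. Why does the nerve stain despite Tub-Gal80?**

The cause is unknown. The labeling occurs in this genotype after anti-GFP staining, but it has not been established whether it also appears with other Gal80, driver or reporter stocks. A positive nerve does not show that repression has failed throughout the eye.

**2. How would it affect the frequency estimate?**

Bolwig's nerve, the larval optic nerve, enters each brain lobe through the optic stalk. Counting it adds one false projection per lobe, so a lobe with no clonal axons can be scored as positive. The rarer the real clones, the more this distorts the estimate.

**3. Should you replace the Gal80 insertion?**

No. You would spend weeks on a guess when scoring already solves the problem. Keep your stock, and image each lobe with its stalk and disc attached. Exclude the bundle that comes from the mouth hook side and crosses the disc without having cell bodies there. Call a disc-lobe pair positive only if an axon traces to a GFP-positive cell body in the disc, and divide the positive pairs by all intact pairs examined.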